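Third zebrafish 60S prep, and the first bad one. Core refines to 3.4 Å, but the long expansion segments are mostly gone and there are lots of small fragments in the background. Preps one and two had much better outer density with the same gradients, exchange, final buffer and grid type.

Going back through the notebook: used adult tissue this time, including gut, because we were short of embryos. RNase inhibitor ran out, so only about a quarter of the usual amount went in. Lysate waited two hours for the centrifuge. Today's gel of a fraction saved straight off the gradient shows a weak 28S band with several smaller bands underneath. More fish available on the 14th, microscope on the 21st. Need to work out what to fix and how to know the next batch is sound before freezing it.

This is almost certainly RNase damage, since the 28S was already broken straight off the gradient. Gut is my main suspect, helped by low inhibitor and the wait. I'll leave the downstream steps alone.

- I'll order inhibitor now and use embryos on the 14th, falling back on gutted, rinsed, snap-frozen adult muscle.
- I'll book and chill the centrifuge first, use full inhibitor, keep everything on ice and spin within 15 minutes of lysis.
- I'll run RNA from lysate, gradient fraction and final sample beside prep one or two, if any remains, to locate any damage.

I'll freeze only with a sharp 60S peak and a strong 28S band without the extra fragments. Screening by the 17th, with spare tissue frozen, leaves time to repeat before the 21st.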